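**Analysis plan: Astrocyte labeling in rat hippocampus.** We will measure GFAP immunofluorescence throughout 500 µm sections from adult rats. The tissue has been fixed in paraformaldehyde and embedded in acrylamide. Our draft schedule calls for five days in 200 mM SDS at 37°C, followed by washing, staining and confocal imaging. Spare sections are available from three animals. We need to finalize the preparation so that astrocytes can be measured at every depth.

Five days in SDS is probably too long. Under these conditions, mouse brain labels best after one to two days and less deeply by three, probably through epitope damage that transparency cannot reveal. Because results vary between laboratories, we will check this in rat.

We will clear spares for one, two or three days, stain for 18–24 hours and image identically. For each plane, we will subtract mean intensity outside the GFAP mask from that inside. We will adopt the duration whose signal falls to half its maximum deepest, provided brightness holds up.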